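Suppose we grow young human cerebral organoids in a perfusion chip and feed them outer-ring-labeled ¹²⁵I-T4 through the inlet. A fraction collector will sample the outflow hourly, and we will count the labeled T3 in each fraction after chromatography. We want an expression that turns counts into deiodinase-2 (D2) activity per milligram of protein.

Base the calculation on sonicated, age-matched organoids, and check the outflow against them. The reason follows from a mass balance:

T3 released = T3 made − T3 retained − T3 destroyed.

Equating release with production assumes that the last two terms are negligible. Equating production with enzyme capacity further assumes ample substrate and cofactor inside cells. Somewhere this chain fails in day-20 male iPSC-derived cerebral organoids from one protocol, which release no detectable labeled T3 although their sonicates make it. Which step fails is unsettled, and perfused tissue needs its own check.

Sonication removes the need for release. Incubate sonicate at 37°C with freshly purified tracer and 0.5 µM T4, trying 20 mM dithiothreitol, and chromatograph an extract of the whole reaction. Let f be the fraction of counts in T3 minus that in a tissue-free blank. D2 removes either outer-ring iodine, so half the converted label becomes iodide, and the fraction converted is 2f. With linear product formation and under 20% consumption:

Activity = 2 × f × total pmol T4 ÷ (mg protein × hours).

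Report this as enzyme capacity, without treating it as production on the chip.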